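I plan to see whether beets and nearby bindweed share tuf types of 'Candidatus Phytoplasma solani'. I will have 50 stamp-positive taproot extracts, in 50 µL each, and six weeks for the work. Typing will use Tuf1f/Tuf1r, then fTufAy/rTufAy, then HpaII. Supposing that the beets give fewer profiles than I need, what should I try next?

You would be facing silence from one assay on material that another has shown to be positive. Such silence tells you about the assay's reach, and repeating it may simply use up sample. Here, each untyped beet is a lost chance of matching the weeds. Even the matches could mislead, because HpaII makes a tuf-d beet resemble a tuf-b bindweed.

Change primers first. Those you list can miss close to half of infected taproots, while fusAF1/tufBR1 on the original extract, followed by semi-nested fusAF2/tufBR1, recovers most weak and negative samples. The reason is unknown, and whether cleaning the DNA would do as well is untested. For both hosts, run a TaiI digest at 65°C separately from the HpaII digest at 37°C to identify tuf-d. Amplicon lengths differ between the systems, so read each pattern against references made with matching primers.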